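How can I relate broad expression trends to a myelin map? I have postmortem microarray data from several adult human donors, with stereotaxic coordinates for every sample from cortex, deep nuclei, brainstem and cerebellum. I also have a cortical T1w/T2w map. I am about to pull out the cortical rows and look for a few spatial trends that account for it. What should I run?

Best answer: Keep every row for now. Cortical expression is fairly uniform, and contrasts between structures can reveal axes that explain cortical myelination better.

Correct donor effects across all structures together. Fit partial least squares with about three components, predicting standardized (|x|, y, z) from centered expression. Only then select the cortical samples, interpolate their scores onto the surface, and regress T1w/T2w on all the scores within matching parcels.

The advantage rests on one atlas and may partly reflect sample count, so compare your R² against a cortex-only fit.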